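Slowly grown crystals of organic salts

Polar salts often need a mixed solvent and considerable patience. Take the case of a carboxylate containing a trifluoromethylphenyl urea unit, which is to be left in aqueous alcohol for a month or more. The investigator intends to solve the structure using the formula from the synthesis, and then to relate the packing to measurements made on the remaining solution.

A hasty refinement can report a molecule that is absent from the crystal. For one salt in this class, weeks of crystallisation from aqueous ethanol turn the aryl CF₃ into COOH. Treating the resulting density as rotational disorder puts fluorines on oxygen sites, and the solution measurements are misassigned as well. Related sulfonate salts and the corresponding tert-butyl ester crystallise with CF₃ intact, so resemblance is grounds for testing a compound rather than presuming its fate.

First, keep the mother liquor and wash a crystal free of it. Examine both, alongside the original solid, by high-resolution mass spectrometry in negative electrospray mode. Replacement of CF₃ by COOH produces a new ion 23.998 Da below the parent. This is the decisive step, and the crystal's spectrum takes precedence for modelling because the two phases can differ.

Second, if the crystal contains product, omit the group's terminal atoms and test a carboxyl model against the difference map. Expect two peaks about 123° apart around a planar carbon. Bonds of about 1.21 and 1.31 Å indicate an acid, and two of about 1.25 Å a carboxylate. By contrast, CF₃ shows three peaks about 106° apart at 1.33 Å, spreading into a ring when disordered. Once oxygens are assigned, check protonation and charge balance afresh.

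Third, regrow the sample when the parent structure is required. If hydrolysis is responsible for the change, less water and less time should favour the parent, so try fast growth from fresh material in dry solvent. Verify that the new crystals retain CF₃.

Finally, check the purity of stored solutions, including those of close analogues, before measuring anything on them. For the salt in hand, replace any solution showing the lighter ion, and introduce disordered fluorines only when the crystal has been shown to contain CF₃.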